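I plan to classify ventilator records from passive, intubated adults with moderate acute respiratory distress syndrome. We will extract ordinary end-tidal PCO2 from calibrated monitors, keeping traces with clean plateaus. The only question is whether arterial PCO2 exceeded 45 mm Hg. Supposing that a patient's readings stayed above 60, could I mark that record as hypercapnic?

You are using a hurried sample to represent an uneven source, which tends to understate whatever the slower regions hold. That is probably one reason why end-tidal values run low in these patients. The gap isn't fixed dilution: a 10-second inspiratory hold and 4-second expiration close it on average, reading 1–2 mm Hg above arterial (SD about 3).

To mislead you, though, the shortfall would have to carry a patient across your threshold. Your reading is already over 15 above it, and recovering the missing CO2 would only raise it further. Use the ordinary trace as planned, and mark the record as hypercapnic.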